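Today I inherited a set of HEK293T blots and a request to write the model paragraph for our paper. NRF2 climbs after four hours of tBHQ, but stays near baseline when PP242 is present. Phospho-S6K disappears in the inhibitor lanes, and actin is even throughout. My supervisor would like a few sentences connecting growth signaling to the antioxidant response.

The usual argument says that short-lived NRF2 needs mTORC1-driven translation, but rapid turnover does not establish that dependence. In HEK293T, PP242 can block induction where Torin1, rapamycin and starvation do not. Findings vary between labs, so I will compare all four against vehicle, with and without tBHQ, before writing a model. Above all, Torin1 and PP242 must suppress phospho-S6K and phospho-4E-BP1 equally. If only PP242 shrinks the actin-normalized NRF2 increase, I will write "probably off-target." If Torin1 does too, I will seek genetic confirmation.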